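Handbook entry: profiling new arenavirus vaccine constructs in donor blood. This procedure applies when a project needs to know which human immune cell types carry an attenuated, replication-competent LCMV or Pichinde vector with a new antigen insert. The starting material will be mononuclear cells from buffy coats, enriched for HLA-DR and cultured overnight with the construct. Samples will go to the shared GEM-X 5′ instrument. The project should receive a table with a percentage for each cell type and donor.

1. Split each donor's cells into exposed and mock cultures. Dose at a multiplicity of infection of 1, replace the medium after 5–6 hours, and harvest at 24 hours. The expectations below apply to this dose and timing.

2. Prepare libraries with the kit's oligo-dT primer, unchanged. It detects the vector's RNA even though that RNA is not polyadenylated, so do not delay a project for primer design or discard existing libraries as unsuitable. Custom primers might detect more, but are not needed for this table.

3. Aim for at least 30,000 reads per cell. Do not assume that shallower runs will give the same detection.

4. Build a reference containing the human genome, the four viral genes and the current insert, and use it for every sample, including mocks. Take most care here, because vector genes absent from the reference are never counted.

5. Mark a cell positive when any vector gene is detected. Within each donor and cell type, calculate 100 × positive cells ÷ total cells. Keep donors separate because they differ widely. Typical values are about a third of monocytes, a tenth to a third of dendritic cells, and about 1% or fewer of lymphocytes.

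6. Record each denominator. Even after enrichment, 3,000 cells will include only dozens from each rare dendritic subset.

7. Verify that mocks are negative, then examine empty droplets and lymphocytes from exposed cultures. Free viral RNA occurs only where vector was added, so mocks cannot reveal it. If background is appreciable, try raising the threshold first.

8. When true infection rates are requested, compare with flow cytometry for a viral protein or reporter on a parallel aliquot. For a large sequencing shortfall, try more depth and then custom primers. For a large excess, try a stricter threshold.

9. Positives can reflect engulfed particles or abortive infection, and negatives can hide missed infections. Issue the table under the heading "Percentage of cells containing vector RNA".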